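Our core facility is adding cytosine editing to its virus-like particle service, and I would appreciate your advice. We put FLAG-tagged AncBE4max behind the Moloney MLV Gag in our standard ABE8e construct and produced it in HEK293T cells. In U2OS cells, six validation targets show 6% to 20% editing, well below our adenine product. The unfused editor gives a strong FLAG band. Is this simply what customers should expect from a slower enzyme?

Test a fusion with human-optimized Gag codons before setting expectations. Your FLAG blot omits the Gag segment, whose native coding sequence can hold back the whole fusion. ABE8e may just need fewer molecules to do its job.

Change only the fusion's Gag codons, leaving the protein sequence, other elements and helper intact. Prepare both versions together, using 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid in each 75 cm² flask. Measure FLAG and p30 by ELISA, and divide editor by p30 to assess loading. After dose curves, compare the two at one matched dose, target by target.

You might get around twice the editor, with editing gains that depend on the site. Support comes from few cell lines, so verify it in U2OS. Adopt the recoded construct if both measures improve. Should loading stay put, check fusion expression and vary the fusion-to-helper ratio. Should loading alone improve, look at guide loading, release, uracil repair and the enzyme. Quote customers figures for the formulation you actually supply.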